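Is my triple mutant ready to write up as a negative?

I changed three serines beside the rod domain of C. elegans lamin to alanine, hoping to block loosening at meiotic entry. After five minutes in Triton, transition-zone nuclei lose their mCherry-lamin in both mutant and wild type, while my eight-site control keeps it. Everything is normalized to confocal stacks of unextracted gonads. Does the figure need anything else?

Your mutant still has other phosphorylation sites, which may permit extraction even if lamin no longer moves inward normally. Those unextracted stacks deserve their own panel.

Using each nucleus's central slice, divide mean rim by mean interior intensity, subtracting background from both first. Then calculate transition-zone average over mitotic average for every gonad, and compare genotypes. Expect wild type below 1. If your mutant sits nearer 1, the serines contribute, probably alongside others. Experience with this ratio is too thin for a cutoff, so judge it against both controls and the variation between gonads.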